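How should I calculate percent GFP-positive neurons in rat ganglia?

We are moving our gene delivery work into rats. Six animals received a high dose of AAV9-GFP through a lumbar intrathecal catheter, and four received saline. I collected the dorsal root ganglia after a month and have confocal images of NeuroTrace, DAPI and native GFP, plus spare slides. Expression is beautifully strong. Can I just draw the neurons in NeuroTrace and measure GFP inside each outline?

Best answer: Start there, but then search the GFP channel for neurons you skipped. In mice, high intrathecal doses can leave some intensely green neurons without Nissl staining, while others die and are replaced by satellite cell nodules. Your plan could therefore understate transduction and overlook toxicity. Whether your rats are affected needs checking.

First, code the files, hide GFP and outline every NeuroTrace-stained neuron with a visible nucleus. Then place those outlines over unsaturated GFP images. Add any unoutlined cell with a neuron's size, shape and nucleus, and tag it as Nissl-negative. Keep doubtful profiles in their own tally. Record clusters of small, packed nuclei as possible sites of neuronal loss, but do not count them as neurons.

Set a single GFP threshold from identically processed saline ganglia and apply it to every outline. For each rat, report 100 × (P + A)/(N + A) beside 100 × P/N, where N is the original neuron count, P is the positives among them and A is the added positives. This correction is logical but has not been validated, and it may be small. Stain spare slides for a second neuronal marker to look for neurons lacking both signals, bearing in mind that injury can weaken that marker too.

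Next, score the damage, because no recount recovers dead cells. Grade adjacent hematoxylin and eosin sections blind, from no lesions, through increased mononuclear cells, to nodules replacing one or several neurons. Compare neurons per section and the proportions of small and large neurons with the saline group, using a size cutoff suited to rats. Similar values argue against extensive loss, though measuring loss takes stereology. If you find lesions, call your result the percentage of surviving neurons transduced.

If you add almost no cells and the tissue looks healthy, your original plan is adequate until the dose, lot, transgene or timing changes.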